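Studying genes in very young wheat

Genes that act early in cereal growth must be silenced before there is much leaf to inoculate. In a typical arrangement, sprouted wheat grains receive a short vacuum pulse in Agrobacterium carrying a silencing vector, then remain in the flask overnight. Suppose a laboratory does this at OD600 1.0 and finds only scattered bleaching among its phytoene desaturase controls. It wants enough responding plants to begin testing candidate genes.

The first adjustment should be to use fewer bacteria. Sparse bleaching suggests poor entry, which invites a stronger vacuum or added detergent. Yet the grains remain in suspension for hours after the pump stops, and such extended treatments often work best well below the density used on leaves. Overloading may stress the seedling or trigger its defences, though neither explanation is established.

For vacuum-treated wheat, begin near OD600 0.3. Multiply the desired volume by the target density and divide by the stock reading. Thus 100 mL requires 20 mL of a stock at 1.5, topped up with infiltration buffer.

The best value varies with host and apparatus, and some systems prefer 0.5 to 0.8. Alongside 0.3, run replicate flasks at 0.2, 0.4, 0.6, 0.8 and 1.0, with identical vacuum and contact times. Give each an empty-vector counterpart, since heavy inoculation can mimic bleaching. Record survival, select the density producing the most usable silenced plants per grain treated, and verify knockdown by RT-qPCR. Consider harsher delivery only after this is settled.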